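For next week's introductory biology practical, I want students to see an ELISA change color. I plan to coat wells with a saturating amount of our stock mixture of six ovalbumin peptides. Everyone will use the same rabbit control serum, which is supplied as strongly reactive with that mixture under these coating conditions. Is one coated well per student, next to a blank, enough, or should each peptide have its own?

The color comes from antibody bound to coated peptide, and peptides sharing a full surface each get less room. Signal typically falls below that of the serum's best peptide alone, though not in every lab, and weak positives can disappear. For diagnosis, you would favor the strongest peptides and check the mixture, with its own cutoff, against separate wells. Your only serum, however, already reacts strongly with this very mixture, and students just need to see color. Give each student one mixed well and a blank, as planned.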